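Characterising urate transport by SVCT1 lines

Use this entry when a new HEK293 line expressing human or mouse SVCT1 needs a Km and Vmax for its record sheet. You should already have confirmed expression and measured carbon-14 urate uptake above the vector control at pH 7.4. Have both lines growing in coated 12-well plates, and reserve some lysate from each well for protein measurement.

1. Prepare sodium-matched Krebs–Ringer buffers at pH 7.4 and pH 10, the latter with 20 mM CAPS. Neutral buffer will not readily dissolve enough urate.
2. Plan on undiminished five-minute uptake at pH 10. Estimates that penalise SVCT1 for urate dianion or alkaline stress wrongly exclude a usable condition.
3. Test 10 µM labelled urate in both buffers, checking cell integrity and linearity through five minutes. The tolerance is only lightly documented and may not extend to longer exposures.
4. Divide counts per milligram per minute by counts per microlitre of medium, and subtract the corresponding vector control. This isolates SVCT1 clearance even if background varies with pH.
5. Estimate the ratio between buffers and its confidence interval. If it is near one, assay up to 1.5 mM at pH 10. Otherwise, record only neutral clearance, because alkali has altered transport.
6. Fit clearance × S to Vmax × S/(Km + S). Mark a Km near 1.5 mM as uncertain, because the plateau was not reached.
7. Write "pH 10" beside both constants, since equal tracer uptake shows only similar Vmax/Km. Keep inhibitor work at pH 7.4.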